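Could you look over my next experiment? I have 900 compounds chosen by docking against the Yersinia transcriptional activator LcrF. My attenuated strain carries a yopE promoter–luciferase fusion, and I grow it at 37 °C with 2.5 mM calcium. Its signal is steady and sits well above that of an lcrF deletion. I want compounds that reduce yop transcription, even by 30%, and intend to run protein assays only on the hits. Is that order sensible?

Yes, run the reporter first. These reporters can miss modest compounds when they stand in for secretion in low calcium, because the signal then depends on feedback that seems to need a strong secretion block. Your cultures are in high calcium, where that feedback is off, and transcription is the very thing you want to reduce. You have no need to assay all 900 supernatants.

1. Put vehicle wells and the lcrF deletion on each plate, and read both luminescence and cell density.
2. Divide light by density to obtain L, and calculate inhibition as 1 − (L_compound − L_deletion)/(L_vehicle − L_deletion).
3. Choose a cutoff from the spread of replicates, using enough of them to resolve a 30% decrease. Repeat the hits across a dose series.
4. Discard compounds that impair growth or dim luciferase driven by an unrelated promoter, and check virulence plasmid copy number.
5. Confirm the survivors by qPCR of native yop transcripts, then run your protein assays.

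You will still need a biochemical test, such as LcrF binding to DNA, before naming LcrF as the target.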